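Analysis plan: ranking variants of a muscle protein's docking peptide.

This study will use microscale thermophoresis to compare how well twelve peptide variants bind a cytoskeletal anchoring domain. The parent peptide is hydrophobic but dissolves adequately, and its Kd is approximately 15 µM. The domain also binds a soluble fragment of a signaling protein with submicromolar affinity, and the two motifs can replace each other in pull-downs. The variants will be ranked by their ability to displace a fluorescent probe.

The usual first choice of probe would be the parent peptide with a dye attached. However, it would remain mostly free at economical protein concentrations, and labeling could make it insoluble. We will instead label the signaling fragment at its established boundaries, because the interchangeable motifs suggest a shared site. The parent and all variants will remain unlabeled.

After checking probe solubility, we will measure its Kd against a construct with an exposed site. Total protein will be P = Kd × f/(1 − f) + f × L, with L the total probe and the bound fraction f set to 0.5.

The assay will be accepted only if unlabeled parent, titrated to about twenty times its expected inhibition constant, drives the signal sigmoidally toward that of free probe. Affinities will come from the full competitive equilibrium, because IC50 values overstate inhibition constants.

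We will check the ranking of selected variants by calorimetry, allowing that absolute values may differ. Displacement will be interpreted as mutually exclusive binding, without assuming identical contacts.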